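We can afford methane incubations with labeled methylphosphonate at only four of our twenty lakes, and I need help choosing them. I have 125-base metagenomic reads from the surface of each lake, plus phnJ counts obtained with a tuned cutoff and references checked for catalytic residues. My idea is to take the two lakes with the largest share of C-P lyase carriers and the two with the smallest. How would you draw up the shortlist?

Add phnI and phnM to your search, and choose lakes whose rank holds for all three genes. Your residue check validates the references, but a read encoding about 40 amino acids may still come from some other protein. Counts of phnJ can run around ten times those of an obligate partner and can even order samples the opposite way. You could spend half your budget on supposedly rich lakes with few carriers.

1. Confirm in reference genomes, preferably freshwater ones, that the three genes travel together. Record mean copies per carrier, especially for phnM.

2. Search for each separately. In every lake, compute prevalence as (hits ÷ gene length ÷ mean copies) divided by the mean of (hits ÷ gene length) for several universal single-copy genes.

3. Check that the ratios between partners are near one in each lake. Use counting error and the spread of the single-copy genes as your rough allowance.

4. List best-hit lineages by gene and lake. Distrust any group that is plentiful for one subunit and absent for another, then recompute from the groups common to all three.

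5. Follow up any surplus. Try a stricter identity cutoff, search those reads against a general protein database, look for stacking on one part of a reference, and inspect neighbors on any assembled contigs. A real fix will narrow the gap between partners.

6. Rank the lakes once per gene, and take two that are consistently high and two that are consistently low. Do not settle for two votes out of three, since two genes can attract the same misleading lineages.

7. For unresolved lakes, keep all estimates on record and work provisionally from the lower ones that make taxonomic sense.

False matching is a likely explanation for such gaps, but it is unproven. Thin references can also undercount a gene, so let your own checks identify the outlier. Agreement establishes potential, and your incubations will test activity.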